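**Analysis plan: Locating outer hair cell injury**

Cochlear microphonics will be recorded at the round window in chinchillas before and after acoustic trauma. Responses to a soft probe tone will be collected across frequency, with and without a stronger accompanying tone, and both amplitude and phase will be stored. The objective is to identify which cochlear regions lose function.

The outcome will be the complex probe-frequency difference, unsuppressed minus suppressed. Its change after trauma will be indexed by suppressor frequency, which identifies the contributing region.

The suppressor-to-probe ratio will be 2.1, where nearly in-phase summation should leave a difference approximately 8 dB below the probe-alone response. Ratios near one sample mutually canceling currents and yield approximately 18 dB below at 4 kHz. Spectral ripples will not be taken as evidence of anything larger.

Because these expectations rest on sparse evidence, baseline recordings will verify them before averaging is fixed.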